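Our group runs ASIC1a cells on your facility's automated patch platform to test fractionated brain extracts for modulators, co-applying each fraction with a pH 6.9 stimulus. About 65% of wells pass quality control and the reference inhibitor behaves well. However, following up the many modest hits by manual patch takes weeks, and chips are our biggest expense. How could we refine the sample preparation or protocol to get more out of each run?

I would first remove endogenous small molecules. Glutamate and aspartate are abundant in brain and directly potentiate ASIC1a at pH 6.9, with a few hundred micromolar glutamate being enough, so they could explain many modest hits. Lactate and altered calcium or zinc also modulate the channel.

1. Desalt fractions on C18 if you are seeking peptides or hydrophobic compounds, keeping the flow-through. For polar targets, assay glutamate and aspartate and run concentration-matched controls instead.
2. Match final pH within 0.02 units, along with calcium and osmolality, because the activation curve is steep here. Include process blanks.
3. Bracket each fraction with control pulses, testing several per well when washout is complete.
4. Before manual patching, retest hits at three dilutions, with and without about 1 mM glutamate in both control and test solutions. Glutamate-like hits should shrink, so prioritize those that persist.

Pilot this on ten previous hits, before and after cleanup, to see what survives.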